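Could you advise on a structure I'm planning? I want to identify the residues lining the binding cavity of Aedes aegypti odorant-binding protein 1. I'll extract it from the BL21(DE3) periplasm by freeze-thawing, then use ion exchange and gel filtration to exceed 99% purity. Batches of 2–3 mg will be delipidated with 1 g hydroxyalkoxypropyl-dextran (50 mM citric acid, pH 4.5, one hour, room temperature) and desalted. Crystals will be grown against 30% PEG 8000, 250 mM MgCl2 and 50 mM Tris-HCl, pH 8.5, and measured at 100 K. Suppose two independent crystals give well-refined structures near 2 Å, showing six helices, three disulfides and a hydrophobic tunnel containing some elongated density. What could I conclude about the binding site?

Elongated density in a nominally empty odorant-binding protein suggests a passenger molecule. A bacterial fatty acid could survive delipidation, although with 30% PEG 8000 present, a threaded PEG segment is the likelier occupant. At 2 Å these can be hard to distinguish, and both crystals could contain the same one.

That would matter if you wanted to name a natural ligand or describe the empty protein. It has little bearing on which residues line the cavity, because their positions come from the protein's own density. An occupant may shift some side chains or widen the tunnel, but it is unlikely to create a different lining in this fold, which is braced by three disulfides.

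You can conclude that the protein has a hydrophobic tunnel able to accommodate an elongated molecule, and list its lining residues, checking their agreement between the two structures. Describe it as the occupied conformation at pH 8.5, and model the density as tentative PEG or leave it unassigned. Those residues are your candidates for odorant contacts.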